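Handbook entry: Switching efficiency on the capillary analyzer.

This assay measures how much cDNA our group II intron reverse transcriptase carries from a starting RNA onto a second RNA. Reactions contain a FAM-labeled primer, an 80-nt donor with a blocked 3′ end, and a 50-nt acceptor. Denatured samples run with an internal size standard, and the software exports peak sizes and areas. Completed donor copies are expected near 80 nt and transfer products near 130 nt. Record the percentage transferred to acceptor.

1. Gel-purify each longer peak's size range and sequence it without acceptor-specific primers. Even 130-nt products may lack acceptor, through jumps into blocked donors or free primer starting at template ends.
2. Among each peak's reads, find the fraction c with properly primed, complete donor copies, and the fraction a where such copies continue into acceptor. Only the latter count as transfers.
3. Report 100 × Σ(I × a) / [U + Σ(I × c)], where I is each longer peak's area and U is the completed, unswitched area.
4. Cross-check against a no-acceptor run, because this weighting is unvalidated.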